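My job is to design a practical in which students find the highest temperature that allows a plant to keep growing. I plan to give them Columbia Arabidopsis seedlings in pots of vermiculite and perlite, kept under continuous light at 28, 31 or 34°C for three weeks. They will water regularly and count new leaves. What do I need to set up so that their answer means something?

I need to think about the air at 34°C. Above about 32°C, these plants need roughly 80% relative humidity or more to keep growing for weeks, though that rests on anecdote. If they stalled in ordinary air, my students could mistake that for the heat limit. If humidity is just a setting, I'll raise it. If it means buying equipment, I'll first count leaves on a few seedlings for three weeks at 34°C, comparing ordinary conditions, sub-irrigation and humid air. I'll pay for humidification if only the humid group grows.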